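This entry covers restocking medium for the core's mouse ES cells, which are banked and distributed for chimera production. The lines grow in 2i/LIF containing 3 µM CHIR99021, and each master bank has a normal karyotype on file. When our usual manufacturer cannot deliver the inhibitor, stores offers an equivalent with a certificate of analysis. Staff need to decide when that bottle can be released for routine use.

Karyotype split cultures grown in the old and new CHIR99021 before releasing the replacement. In rat ES cells, a product of comparable stated purity can roughly double aneuploidy, or worse, in about three passages without obviously affecting growth or death. The evidence is limited and does not establish whether mouse cells respond alike, so check our own lines as follows.

1. Leave bank stocks frozen or in the established inhibitor, and set aside enough of it for a control. Changing the medium back will not restore lost chromosomes.
2. Divide one karyotyped vial between media identical except for inhibitor source. This keeps passage history from explaining any difference. Include another line or thaw where possible.
3. Carry both cultures through at least three passages, roughly two days each, so that abnormal cells have time to appear.
4. Score about 55 G-banded metaphases per culture on coded slides, listing the chromosomes affected. This gives about 80% power to detect a 25-point fall in euploidy, whereas twenty spreads reveal only gross damage.
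5. Subtract the new euploid fraction from the old. To allow for sampling error, attach a 95% margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where p is the euploid fraction and n is the number of spreads.
6. Release the bottle only if its culture meets the core's injection threshold and the interval rules out an unacceptable fall. Score more spreads if it is too wide, because an inconclusive result is no evidence of safety. After a failure, resume with the proven product and unexposed cells.
7. Write supplier and lot on every karyotype report so that later problems can be traced, and repeat the karyotype before injection.

Liquid chromatography–mass spectrometry may reveal extra compounds in a bottle, but it cannot show whether chromosomes remain stable and does not qualify a product.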